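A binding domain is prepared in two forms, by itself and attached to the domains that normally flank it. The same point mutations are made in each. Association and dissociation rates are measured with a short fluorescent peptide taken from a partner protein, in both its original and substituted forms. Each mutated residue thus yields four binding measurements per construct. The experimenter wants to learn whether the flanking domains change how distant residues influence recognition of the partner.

The usual analysis subtracts one coupling map from the other and assigns the largest differences to the flanking domains. Its flaw is that every number comes from a complex containing the same truncated, labeled ligand.

Begin with the rates. For a given conformation, Kd = koff/kon. The number of kinetic phases can vary with the peptide, so pair rates from the same conformation and report the choice.

Binding free energy is RT ln Kd. Call the constants Kw for the wild-type pair, Kp for the protein mutant, Kl for the ligand mutant and Kpl for both. The separate mutations cost RT ln(Kp/Kw) and RT ln(Kl/Kw), while together they cost RT ln(Kpl/Kw). The separate costs minus the joint cost give

C = RT ln[(Kp × Kl)/(Kw × Kpl)].

Negative C means more than additive weakening. State this, since the reverse convention exists.

For a ligand L, the neighbors' effect is therefore

D(L) = C(multidomain, L) − C(isolated, L).

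Nothing in this subtraction removes the dependence on L. Similar Kw values for two peptides leave the other three constants free to differ, so similar affinity cannot guarantee similar coupling. Mutating a second ligand position retains the same length and label, so it cannot test them. A strong distal coupling can pass both checks and still vanish on extension, bringing the maps closer together.

It follows that L must be varied. Repeat the same cycles in both constructs with a natively extended peptide, covering at least the residues to be interpreted and some near-zero controls. Replicate several complete cycles. Independent errors of 0.1 kcal/mol in C give about 0.14 in D, making values below roughly 0.2–0.3 unconvincing.

Now compare D(short) with D(long). Persistence supports a neighbor effect across those ligands, while disappearance marks an effect specific to one complex. With only one peptide, name its length and label in the conclusion and withhold residue-level claims.

Extension also displaces an end label. Distinguishing the two requires moving the dye or competing unlabeled peptides of both lengths. Neither map is automatically correct, and evidence is too limited to predict the change in a new domain.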